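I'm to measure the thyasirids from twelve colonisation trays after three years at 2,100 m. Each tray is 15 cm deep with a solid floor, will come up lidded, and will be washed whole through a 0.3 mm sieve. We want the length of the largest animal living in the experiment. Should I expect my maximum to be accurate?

Twelve shallow samples, all handled alike, could agree simply because they all leave out the same animals. That is the danger with thyasirids from box cores and sledges. Hundreds can be uniformly small while larger ones escape, possibly by living deeper or being scarce or patchy.

For that to happen, though, some of the population has to lie outside what is examined. Where would that be here? Nothing can burrow through the floor, and a rare animal in a corner reaches the sieve with all the rest. For the population I've been asked about, this is a census.

I expect an accurate maximum. I'll sieve as planned, measure every live-collected shell, and report the longest as the largest in the trays at recovery.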